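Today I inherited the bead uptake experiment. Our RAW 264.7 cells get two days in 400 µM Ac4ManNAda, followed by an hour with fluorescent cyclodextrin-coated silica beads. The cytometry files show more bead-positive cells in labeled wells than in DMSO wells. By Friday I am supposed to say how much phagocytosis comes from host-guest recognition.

These wells can't tell me, because the sugar also changes the cell doing the eating. Even without cyclodextrin, it raises CD11b and brings CD86 and F-actin to about LPS levels, though nitric oxide stays at baseline.

I'll give one labeled batch plain beads, cyclodextrin beads, and cyclodextrin beads preblocked with amantadine. Cyclodextrin-bead uptake minus plain-bead uptake is my recognition estimate, and blocking should erase much of it. Plain-bead uptake by labeled cells minus that by DMSO cells estimates activation.

A bead-free plate will show which part of the reagent is responsible. It needs DMSO, the full reagent, amantadine and adamantanecarboxylic acid up to 800 µM, 2 mM ManNAc, 400 µM Ac4ManNAc, and a 24-hour benchmark of 100 ng/mL LPS. I'll divide CD11b, CD86 and phalloidin fluorescence by the DMSO values and run a Griess assay. I expect the free tags to mimic labeling in part and ManNAc to do nothing. Acetylation and endotoxin remain open questions, so I'll watch the Ac4ManNAc wells and test our stock.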